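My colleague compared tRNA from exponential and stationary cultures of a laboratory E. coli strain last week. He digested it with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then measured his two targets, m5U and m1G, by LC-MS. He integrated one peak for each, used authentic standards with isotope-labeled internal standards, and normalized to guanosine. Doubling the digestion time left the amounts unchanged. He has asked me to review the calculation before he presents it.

The targets are m5U and m1G, both simple methylated nucleosides, and that decides how this digest should be read.

With this enzyme mixture, counting one peak can underestimate hypermodified wobble uridines such as mnm5s2U and its seleno and geranyl relatives. Part of those residues can remain in a dinucleotide or emerge as an unidentified product 154 Da heavier. The evidence comes from one laboratory, where the product was not seen for ordinary modified or canonical nucleosides. His tRNA will contain mnm5s2U, but it enters neither the numerator nor the denominator of his ratios. Calibrating the free nucleosides is therefore right, and the review needs only the usual steps.

1. Match each peak to its standard by retention time and fragmentation. Protonated m5U is near m/z 259.09 and protonated m1G near 298.11. Make sure m1G is separated from other methylguanosines, which share its mass.

2. Inspect the enzyme blank and a solvent injection after the highest standard for background and carryover.

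3. Divide each analyte area by the area of its labeled internal standard, and convert that ratio with the matching curve: amount = (ratio − intercept)/slope.

4. Confirm that every sample lies within the calibrated range. Guanosine is far more abundant than either target and may need a diluted injection.

5. Correct for any dilution, then divide the amount of each target by the amount of guanosine in the same digest.

6. Compare the growth phases using independent cultures as replicates, and show the difference with its uncertainty.

The unchanged amounts after longer incubation support adequate digestion for these analytes. Provided the routine checks pass, he can present the values as calculated. He has no reason to add ions, change enzymes or describe the results as lower bounds.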